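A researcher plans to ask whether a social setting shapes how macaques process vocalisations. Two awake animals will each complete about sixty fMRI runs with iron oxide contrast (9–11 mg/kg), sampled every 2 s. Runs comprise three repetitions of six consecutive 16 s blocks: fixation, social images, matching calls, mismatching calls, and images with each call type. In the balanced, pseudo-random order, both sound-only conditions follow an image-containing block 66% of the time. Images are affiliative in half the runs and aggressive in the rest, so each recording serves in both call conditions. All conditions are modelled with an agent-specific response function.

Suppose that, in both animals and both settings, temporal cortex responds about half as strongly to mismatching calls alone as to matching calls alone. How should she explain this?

Each recording serves as both a matching and a mismatching call, so acoustics cannot explain the difference. The slow blood-volume signal could linger from a preceding image block, but both sound-only conditions follow images equally often, and the agent-specific response function models that tail. Any residue should affect both similarly and would not create a twofold difference. What distinguishes the calls is their fit to the run's images, and the effect holds in both animals and settings. She should conclude that the visual social setting modulates call processing even when the images are off screen, with temporal cortex responding about twice as strongly to calls that fit it.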